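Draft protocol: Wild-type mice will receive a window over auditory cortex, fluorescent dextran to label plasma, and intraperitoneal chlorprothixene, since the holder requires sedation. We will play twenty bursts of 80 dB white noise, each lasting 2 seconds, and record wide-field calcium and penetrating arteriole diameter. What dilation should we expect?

Comments: The response will be measured in a drugged animal, downstream of the neurons. Whenever a drug can reach the responding tissue itself, a healthy input no longer guarantees an output. Here the input is neuronal activity and the output is vessel widening, so a flat trace could be misread as poor coupling in normal mice.

Expect possibly very little. Chlorprothixene can almost eliminate dilation while leaving wide-field calcium nearly normal, and 2-second bursts do not rescue it. The mechanism is unsettled and laboratories disagree, so verify this locally.

1. Replace chlorprothixene entirely with about 1% isoflurane after a brief induction. Blunting is reported above roughly 1.5%.
2. Let resting diameter stabilise.
3. Set trial spacing and the peak window from pilot traces, expecting preserved or larger dilation that arrives later than in awake mice.
4. Confirm that dilation clearly exceeds silent-trial fluctuations.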